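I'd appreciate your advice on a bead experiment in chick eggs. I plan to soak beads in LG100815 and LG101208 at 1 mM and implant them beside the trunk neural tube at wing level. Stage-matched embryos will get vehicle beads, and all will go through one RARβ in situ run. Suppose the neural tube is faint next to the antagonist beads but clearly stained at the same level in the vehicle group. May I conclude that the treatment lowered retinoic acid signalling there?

Yes, that would be the right conclusion. Faint RARβ is misleading when a tissue stains poorly for it even during normal signalling. This happens in the late chick tailbud, where Crabp2 reveals retinoic acid activity that RARβ barely shows. Comparing a pale tailbud with a dark trunk is therefore unsafe.

Your comparison stays within the trunk neural tube, where RARβ is a suitable readout. Clear staining at the same level in the vehicle embryos would show what that tissue normally does, making the pale patch a controlled fall in response to blockade. You have no need to change probes.

1. Match the groups for stage, bead type and bead size. Soak the treatment beads at 1 mM as planned, and the controls in the same solvent without drugs.

2. Implant at the same axial level and distance from the neural tube, and incubate both groups for the same time.

3. At collection, note where each bead lies. Set aside embryos with lost beads or damaged neural tubes, applying the same rule to both groups.

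4. Fix and hybridise in parallel with one batch of RARβ probe. Stop all the colour reactions together once the controls are clear, so that development time cannot explain a difference.

5. Photograph under identical settings. Compare neural tube beside the antagonist bead with neural tube beside the vehicle bead, cutting transverse sections if the bead obscures your view.

6. Record how many embryos in each group show a local reduction, and choose images that represent them fairly.

Describe the effect as a reduction, since a qualitative stain cannot tell you what fraction of signalling remains. If the embryos look as you describe, report that the antagonists reduced retinoic acid signalling in the adjacent trunk neural tube.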